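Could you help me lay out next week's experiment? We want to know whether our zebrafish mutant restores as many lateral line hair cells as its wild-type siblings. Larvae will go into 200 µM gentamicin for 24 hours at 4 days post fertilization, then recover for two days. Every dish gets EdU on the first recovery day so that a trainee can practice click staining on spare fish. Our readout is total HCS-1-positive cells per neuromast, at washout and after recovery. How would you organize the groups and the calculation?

Your counts come from an antibody against otoferlin, which marks hair cells whether or not their precursors took up a DNA label. Gentamicin lowers the number, recovery raises it, and the difference gives net regrowth.

Starting EdU after a day of gentamicin is a problem when the result is the number of EdU-positive hair cells, since that schedule can miss the regenerative increase. Your conclusion rests entirely on totals, so the schedule is fine as written.

1. Set up treated and untreated dishes for each genotype. Allow about ten larvae per group for each of the two fixations, plus the trainee's spares.
2. Run the 24-hour exposure in embryo medium at 28.5°C, handling the untreated dishes in the same way.
3. Wash three times and immediately fix the first set from every group. These fish tell you how many hair cells each genotype has when recovery begins.
4. Let the others recover for 48 hours, with EdU on the first day as planned, and fix them.
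5. Stain with HCS-1 at 1:100, and with DAPI at 2 µg/ml for 10 minutes.
6. Count hair cells in neuromasts P1 to P9 and average them to get one value per larva.
7. From each recovered larva's value, subtract the washout mean for its own genotype and treatment.
8. Compare those gains between treated mutants and treated wild types, using the larva as the unit. Show the untreated gains alongside them to indicate ordinary growth over the same two days.

The subtraction matters most here, as a genotype that kept more hair cells through the drug could otherwise seem to have regrown more. Go ahead next week, and report hair cells gained per neuromast in 48 hours for each genotype.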